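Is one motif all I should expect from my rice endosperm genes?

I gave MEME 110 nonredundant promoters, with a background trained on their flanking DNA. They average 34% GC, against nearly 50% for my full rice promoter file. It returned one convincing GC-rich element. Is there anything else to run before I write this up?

Lists like yours come from scoring words against what the background predicts. Flanks rich in A and T make genuine AT-rich sites look ordinary, so yours may be incomplete.

Repeat the search with your full promoter file as background, and keep both lists. Then ask whether each candidate outnumbers its matches in dinucleotide-preserving shuffles, is commoner near the start than just upstream, and is better conserved than other promoter bases, correcting for the number of candidates. Until tested, any newcomer could merely reflect composition.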